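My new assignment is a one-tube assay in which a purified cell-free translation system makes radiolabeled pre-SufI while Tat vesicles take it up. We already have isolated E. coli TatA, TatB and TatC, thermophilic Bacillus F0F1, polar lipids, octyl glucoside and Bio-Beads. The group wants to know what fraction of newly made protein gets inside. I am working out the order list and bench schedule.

The crucial item missing from our shelf is purified E. coli MPIase. This glycolipid appears to bring precursors to the membrane ahead of TatC, and without it I should expect virtually no uptake. Translating beside the vesicles will not supply it, and I cannot count on bought lipids or a membrane extract either.

1. I will sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol, then dissolve them in 5% octyl glucoside on ice for 15 minutes.
2. I will stir in 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C, then add 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA.
3. After at least three hours of cold mixing, I will remove the beads and spin for an hour at 170,000 × g.
4. Meanwhile, I will make phospholipid donors containing MPIase and dioleoylglycerol, which stabilizes the proton motive force and prevents spontaneous insertion. I want 5% of each relative to final phospholipid, so donors contributing one fifth need 5% ÷ 0.2 = 25%.
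5. I will combine proteoliposomes and donors 4:1, take them through freezing, thawing and sonication three times, and extrude at 0.4 µm.
6. Translation will run with the vesicles for 45 minutes at 37°C. Transport calls for 1 mM ATP, 1 mM MgSO4 and ATP regeneration, so I will check that the mix covers these.
7. I will digest with 0.5 mg/mL proteinase K at 25°C for 20 minutes, precipitate with trichloroacetic acid and run a gel.

Uptake is protected SufI divided by total synthesized, allowing for loading. I must count the uncleaved band, or I could miss transport entirely.

Protection should vanish without TatABC or F0F1, with a protonophore, with a twin-lysine signal, and with detergent in the digest. The evidence is from a single laboratory and 5% is no proven optimum, so I will include diacylglycerol-only donors and vary the dose later.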